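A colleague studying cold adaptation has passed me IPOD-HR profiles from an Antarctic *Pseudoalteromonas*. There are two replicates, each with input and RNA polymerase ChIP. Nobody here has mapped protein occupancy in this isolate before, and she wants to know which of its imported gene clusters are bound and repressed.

I should search for sustained depletion as well as enrichment, because silencer-bound DNA can be lost from the interphase. In *Vibrio cholerae*, AT-rich imports overlapping H-NS often run negative, while positive domains are GC-richer and enriched for metabolism. Peaks alone could therefore miss her clusters.

I will rerun the caller on sign-flipped scores with new thresholds, keeping quiet, reproducible troughs that exist before polymerase subtraction, since subtraction can manufacture them. This isolate's sign is unknown, so I will compare both classes for AT content and mobile elements and label them candidates.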